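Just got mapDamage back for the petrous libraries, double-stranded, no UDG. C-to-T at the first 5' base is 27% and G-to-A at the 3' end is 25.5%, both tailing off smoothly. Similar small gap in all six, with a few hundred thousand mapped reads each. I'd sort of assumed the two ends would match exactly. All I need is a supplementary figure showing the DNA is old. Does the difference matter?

No, the difference doesn't matter. Values of 27% and 25.5%, declining smoothly into the read, are just what you'd expect from ancient DNA in double-stranded libraries without UDG.

Both signals come from the same cytosine deamination, with G-to-A being its copy on the complementary strand, so they should be similar but rarely match exactly. A small, consistent gap usually reflects processing, such as adapter or quality trimming at the 3' end, or reads that stop short of the molecule's end. There is nothing to rerun.

For the supplement:

1. Show the misincorporation plot for each library, with 25 bases from each end and the same y-axis throughout. The default of 0 to 0.3 should fit, unless a library exceeds it.
2. Add the fragment length distributions, since short fragments are the other evidence reviewers expect.
3. Give the library type, read counts, mapping filters and mapDamage version, and plot from deduplicated reads before any damage trimming or rescaling.

The caption could read: "All six non-UDG, double-stranded libraries show elevated 5' C-to-T and 3' G-to-A substitutions, consistent with post-mortem cytosine deamination characteristic of ancient DNA."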